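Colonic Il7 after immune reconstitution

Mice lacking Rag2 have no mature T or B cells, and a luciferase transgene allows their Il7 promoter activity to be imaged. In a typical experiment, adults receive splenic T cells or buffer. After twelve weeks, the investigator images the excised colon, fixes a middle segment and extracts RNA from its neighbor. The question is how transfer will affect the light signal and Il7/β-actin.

Make one prediction for the number of producers and another for their expression, because the assays weight these differently.

Producer number should fall. Incoming T cells use up the excess IL-7 that sustained epithelial hyperplasia, and the organ becomes clearly dimmer. Expression per producer should rise modestly, because less IL-7 apparently means less receptor-mediated repression of its gene. Normalized qPCR mainly sees this second effect, since epithelial loss removes target and reference transcripts together.

Suppose, hypothetically, that producers fall to one third while each expresses 1.5 times as much. Light halves, yet Il7/β-actin rises by up to 1.5-fold.

To interpret real samples, count producers per crypt and divide relative light by relative producer number. The answer should point the same way as qPCR. Include Rag-deficient hosts without the IL-7 receptor, whose Il7 mRNA should start high and stay unchanged.

Not every laboratory finds this pattern, so confirm it locally. Colitis can obscure it, and effects should be weaker in the small intestine or after antibiotics.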